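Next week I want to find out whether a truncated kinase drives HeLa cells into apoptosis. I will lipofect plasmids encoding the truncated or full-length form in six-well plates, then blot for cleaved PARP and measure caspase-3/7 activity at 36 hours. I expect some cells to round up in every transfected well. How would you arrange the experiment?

Lipofection alone can cause considerable apoptosis in HeLa, which is why the caspase inhibitor Q-VD-OPh helps when you just need expressing cells. Your question is whether the kinase causes apoptosis, however, and the inhibitor would suppress both readouts. Add empty-vector and untransfected wells, match DNA and lipid amounts across transfections, and harvest floating cells together with attached ones. The empty vector will show how much death comes from delivery. Transfect as usual without inhibitor, and judge each kinase by its signal above that control.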